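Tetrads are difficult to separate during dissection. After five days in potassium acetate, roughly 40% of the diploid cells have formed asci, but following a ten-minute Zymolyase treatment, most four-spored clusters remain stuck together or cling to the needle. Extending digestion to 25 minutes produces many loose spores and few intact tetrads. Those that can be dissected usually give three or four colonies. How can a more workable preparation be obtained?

The best digestion time probably lies between the two already tried, at around 15 to 18 minutes. Ten minutes is leaving too much ascus wall, while 25 lets the tetrads fall apart. Sporulation and viability are both adequate.

- Wash the cells and resuspend them in 1 M sorbitol with the same Zymolyase concentration and temperature as before. Keep cell density consistent and use single-use enzyme aliquots so that the timing is repeatable.
- Remove 10 µl samples at 12, 15, 18 and 21 minutes, diluting each gently into 100 µl of ice-cold sorbitol and keeping it on ice to slow digestion.
- Choose the earliest sample in which the ascus outline has disappeared and the four spores lie together in a relaxed, often diamond-shaped group.
- Avoid vortexing, spinning or repeated pipetting afterwards, since these scatter even correctly digested tetrads. Use a cut tip and let a drop run across a tilted plate.

Dissect on level plates dried for a day or two at room temperature, and let the drop soak in fully. For a stubborn tetrad, rest the needle on the agar against it and tap the stage gently.

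If the useful window is too narrow, halve the enzyme and repeat with longer times. If well-digested spores still cling, clean the needle with water and then ethanol, and replace it if chipped.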